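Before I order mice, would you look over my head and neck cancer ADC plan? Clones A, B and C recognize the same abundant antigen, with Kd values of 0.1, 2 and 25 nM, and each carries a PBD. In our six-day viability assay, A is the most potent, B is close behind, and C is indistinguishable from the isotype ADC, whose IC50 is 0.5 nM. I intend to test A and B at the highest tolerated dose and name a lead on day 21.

I would restore C, lower the doses and wait longer.

At the isotype IC50, C's occupancy is roughly concentration/(concentration + Kd), or 0.5/25.5, which is 2%. Nonspecific killing arrives too early for the assay to judge it. It might even prove best in mice, because tighter antibodies tend to lodge around vessels and undergo faster target-mediated clearance.

Enroll every clone that internalizes, conjugates cleanly and retains specific cell binding in a titration extending far above its Kd. Keep viability data, including antigen-negative controls, as context.

Match drug loading and molar dose across candidates and an isotype ADC arm. Your top dose may flatten every tumor, so work downward by about threefold until differences emerge. Continue to week six or seven, because day 21 can precede rebound. Add tumor staining for human IgG at 24–72 hours and blood measurements through at least week three.

Name the lead on lasting low-dose control and tolerability. The supporting evidence is slim, so C has to prove itself in those groups.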